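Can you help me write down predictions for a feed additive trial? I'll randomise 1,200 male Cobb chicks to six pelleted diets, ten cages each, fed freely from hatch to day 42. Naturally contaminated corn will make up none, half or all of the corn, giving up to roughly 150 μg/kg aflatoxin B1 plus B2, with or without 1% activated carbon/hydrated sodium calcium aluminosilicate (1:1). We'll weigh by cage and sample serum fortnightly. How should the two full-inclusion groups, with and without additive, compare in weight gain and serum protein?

Let's start with what the corn brings. Aflatoxin impairs liver protein synthesis, so we expect lower albumin and total protein, along with slower growth. At 150 μg/kg the challenge is modest, but our birds meet it from hatch, when they are most sensitive, and eat it for six weeks. Pelleting won't remove much, because aflatoxins are fairly heat stable.

Mouldy corn could also carry fumonisins, deoxynivalenol or zearalenone, which the clay binds less well. To erase the additive's benefit, those would have to cause most of the damage. Broilers are fairly tolerant of them, generally needing several to many milligrams per kilogram, and nothing here suggests such levels. Both full-inclusion groups also eat the same corn. Other toxins could therefore limit recovery, and we'd want a feed screen before attributing everything to aflatoxin, but they are unlikely to change which group does better.

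Now, what else does the additive do? It displaces 1% of the diet, and the carbon can adsorb some vitamins and other small nutrients. For that to cancel the benefit, it would have to cost several percent of growth. Freely fed birds on a normally fortified diet should largely compensate, and our clean-corn pair measures any such cost directly. Meanwhile, each kilogram of feed has 10 g of sorbent against 0.15 mg of toxin. Even if feed components occupy much of the carbon, the aluminosilicate has ample capacity for aflatoxin, and both survive pelleting.

So we write down that the full-inclusion group with additive will gain more weight and have higher serum total protein and albumin than the group without it, recovering partly or mostly towards the clean-corn controls. As rough estimates, we might expect a few percent more gain by day 42 and 5 to 15% more serum protein, with the serum difference probably clearest on days 14 and 28.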